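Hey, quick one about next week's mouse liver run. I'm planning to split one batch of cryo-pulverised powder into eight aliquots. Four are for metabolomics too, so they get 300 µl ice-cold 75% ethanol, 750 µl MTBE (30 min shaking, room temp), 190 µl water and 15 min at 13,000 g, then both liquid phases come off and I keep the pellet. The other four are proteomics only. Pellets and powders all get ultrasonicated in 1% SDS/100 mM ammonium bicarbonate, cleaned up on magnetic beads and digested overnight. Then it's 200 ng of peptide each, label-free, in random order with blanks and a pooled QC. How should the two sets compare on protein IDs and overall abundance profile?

They should look very much alike. I'd expect protein IDs within roughly 5% of each other, mostly the same proteins, and log intensities correlating at around 0.95 or better, close to what you get within each set.

Ethanol and MTBE precipitate nearly all the protein while the lipids and small metabolites go into the liquid phases, so the pellet holds essentially the same proteome as the powder, membrane proteins included. Sonication in 1% SDS brings it back into solution well. From there the workflows are identical, and the bead cleanup removes the SDS and most of the lipid that the direct samples still carry. Injecting 200 ng of each also evens out differences in total recovery.

The step I wondered about is the 30 minutes at room temperature, since liver is rich in proteases and only one set gets that incubation. To shift the profile, though, they'd have to stay active, and by then they've been hit with cold 75% ethanol and are sitting precipitated in over 90% organic solvent. Proteolysis will be negligible.

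A few small or unusually solvent-soluble proteins may be lower in the pellets, and with replicates this tight a PCA may separate the two preparations, but most proteins seen in only one set will be those near the detection limit. Go ahead as planned. You should get the metabolomics at very little cost to the proteome.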